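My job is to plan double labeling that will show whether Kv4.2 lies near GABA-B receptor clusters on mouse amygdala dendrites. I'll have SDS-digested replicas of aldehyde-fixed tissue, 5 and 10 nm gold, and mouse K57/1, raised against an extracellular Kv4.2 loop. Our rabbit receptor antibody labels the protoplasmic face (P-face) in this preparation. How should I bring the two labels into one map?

The whole layout turns on which leaflet each antibody marks. For one I have an observation, and for the other just a description of the immunogen. That is weaker information, since it says nothing direct about binding after fixation and processing. And because fracturing separates the leaflets, a wrong guess puts me on an entirely different piece of replica.

Going by the description, I'd collect complementary pairs, and look for the receptor on the P-face and Kv4.2 on the exoplasmic face. I'd find almost no channel opposite the clusters, and might decide that the two proteins keep apart.

But K57/1 is known to label the P-face in fixed rodent amygdala, just as an antibody to the intracellular C-terminus does. There is no established explanation, and the support is qualitative, so I'll confirm it in our material.

First I'll apply K57/1 alone and search both faces, with a C-terminal antibody on parallel replicas and knockout tissue treated identically. I should see matching P-face patterns that disappear in the knockout. If I do, both labels belong on the same surface, and I can use 5 nm gold for the channel, 10 nm for the receptor, and measure nearest-neighbor distances directly on single P-faces. I'll need matched complementary replicas only if the observed faces turn out to differ.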